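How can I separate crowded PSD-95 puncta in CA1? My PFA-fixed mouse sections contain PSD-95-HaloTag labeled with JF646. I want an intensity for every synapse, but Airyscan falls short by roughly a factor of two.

Most people would embed, soften with hot SDS and expand in PBS. However, SDS can release dye-bearing protein, and PBS sacrifices resolution. Leave the tissue unsoftened and use water.

After anchoring (0.033 mg/ml acryloyl-X, 1 hour), infiltrate with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO in PBS (30 minutes, on ice). Set at 37°C for an hour. Three hour-long pure water washes then give about twofold expansion. Labs report mixed results, so check one section's size, integrity and total signal first.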